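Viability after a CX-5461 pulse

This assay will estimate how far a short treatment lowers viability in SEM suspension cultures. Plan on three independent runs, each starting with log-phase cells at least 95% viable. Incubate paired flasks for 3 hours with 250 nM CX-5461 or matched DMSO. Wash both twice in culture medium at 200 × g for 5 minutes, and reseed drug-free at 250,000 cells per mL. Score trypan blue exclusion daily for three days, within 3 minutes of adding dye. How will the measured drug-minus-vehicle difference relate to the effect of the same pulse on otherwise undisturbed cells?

The straightforward reading is that the drug-minus-vehicle difference estimates the loss of viability caused by the three-hour pulse. The paired flasks start from the same healthy culture, receive the same solvent and are reseeded at the same density, so CX-5461 is the only systematic difference between them.

The washing could undermine this if pelleting and resuspension killed cells that would otherwise have survived. Both flasks go through the same spins, however, so any ordinary handling loss appears in the vehicle count too and is not attributed to the drug. A small shared loss barely changes the size of the difference either. As an illustration, if the pulse lowered viability from 96% to 56% and washing killed a further 2% of live cells in each flask, the 40-point gap would become about 39 points.

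To distort the result appreciably, washing would have to kill a large share of both cultures, or selectively kill drug-treated cells that were going to recover. Neither is likely here. Two five-minute spins at 200 × g in culture medium are gentle, routine handling for a suspension leukaemia line. They also come just three hours into treatment, when the drug's effects are mainly on transcription and DNA damage signalling, and little membrane breakdown is expected. Death that develops over the following days occurs well after the washes. Reading within three minutes of adding trypan blue also keeps dye toxicity negligible.

The straightforward reading therefore holds. The measured difference should closely approximate the effect of the same pulse on undisturbed cells, within counting error and variation between runs. Report it for each day as the mean paired difference in percentage viability across the three runs, with its spread.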